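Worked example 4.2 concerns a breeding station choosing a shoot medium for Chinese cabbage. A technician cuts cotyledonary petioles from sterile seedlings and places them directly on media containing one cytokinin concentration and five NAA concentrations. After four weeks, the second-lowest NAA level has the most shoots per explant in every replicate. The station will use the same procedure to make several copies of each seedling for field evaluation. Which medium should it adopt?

A hasty answer borrowed from transformation work would raise the NAA without cause. When explants are infected with Agrobacterium, regeneration falls and the NAA optimum can move upward. Hormones should then be tuned on infected tissue, and germinating donor seed on 50 µM tenoxicam may recover some shoots.

These explants, however, pass straight from seedling to shoot medium, both in the comparison and in production. They never encounter Agrobacterium, so the counts already represent working conditions. The station should germinate its seed as usual and adopt the second-lowest NAA level.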